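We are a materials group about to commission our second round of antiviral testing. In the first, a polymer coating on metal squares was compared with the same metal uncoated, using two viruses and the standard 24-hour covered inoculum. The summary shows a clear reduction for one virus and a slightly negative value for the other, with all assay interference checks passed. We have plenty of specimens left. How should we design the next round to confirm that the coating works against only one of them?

That apparent selectivity could come from the metal. Each reported value is an improvement over the bare specimen, so if the metal strongly suppresses one virus, the coating will look ineffective against precisely that virus. Stainless-steel filter, for example, can take four or more log off one virus during a wet day while others lose only about one. Evidence across materials is thin, so establish what yours does with each virus.

First, request the absolute titres. Look for bare specimens that lost much more than 1 log, approached the detection limit or missed the standard's minimum recovery.

Second, have the wet test repeated with three or more empty sterile plastic dishes per virus. This is the essential addition, and you must ask for it because ISO 21702 does not require it. The dishes get the same inoculum, cover film, incubation and recovery as the specimens. Include bare squares recovered at once.

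Third, express everything as mean log₁₀ titre per cm² and calculate four differences:

- Immediate recovery minus plastic measures background decay.
- Plastic minus bare measures substrate activity.
- Plastic minus coated measures the finished article's activity.
- Bare minus coated is the standard reduction.

Fourth, decide virus by virus. Where bare metal resembles plastic and ample virus remains, accept the standard figure. Where both are depleted, use a shorter exposure.

Fifth, where bare metal falls far below plastic, place 75 µL of virus on 2.5 cm coated and bare squares and on plastic. Let it dry uncovered in a safety cabinet for around three hours, then recover and titrate. Once bare metal is shown to match plastic, bare minus coated can be assigned to the coating.

In your report, identify plastic minus coated as a departure from the standard that may include effects of exposed metal. Describe losses as reduced recovery, since virus may be retained as well as inactivated.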